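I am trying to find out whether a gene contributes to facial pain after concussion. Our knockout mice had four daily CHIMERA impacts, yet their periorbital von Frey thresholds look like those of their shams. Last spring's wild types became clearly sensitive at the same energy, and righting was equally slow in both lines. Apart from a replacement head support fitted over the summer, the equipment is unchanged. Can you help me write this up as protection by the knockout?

First find out where the new support puts the head. Striking about 5 mm ahead of bregma can leave even normal mice with near-sham thresholds while knocking them out for just as long, so a shifted head could mimic protection.

Ink the piston, locate its mark, and adjust the support until it falls over bregma. Then test knockouts and wild-type littermates together, each with shams, and estimate the genotype-by-injury interaction. Evidence for the placement effect is sparse, so let those wild types be your positive control. Claim protection only if they become sensitive and the knockouts show a reliably smaller drop.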